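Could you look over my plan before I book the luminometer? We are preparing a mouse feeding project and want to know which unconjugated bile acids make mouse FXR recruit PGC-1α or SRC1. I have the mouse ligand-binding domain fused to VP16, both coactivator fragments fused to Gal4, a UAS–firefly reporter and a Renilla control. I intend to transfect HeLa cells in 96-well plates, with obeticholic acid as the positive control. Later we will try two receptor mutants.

Your most important change is to include an RXRα expression plasmid, fused to neither Gal4 nor VP16. It looks dispensable because Gal4 handles DNA binding. Without it, however, PGC-1α recruitment in HeLa can be invisible even with obeticholic acid, and weaker bile acids can falsely appear unable to recruit SRC1. Endogenous RXR may be too scarce for the overexpressed receptor, although that is unproven.

1. Start each well with 50 ng UAS–firefly, 5 ng VP16–FXR, 5 ng of one Gal4–coactivator and about 5 ng RXRα. Include 1 ng Renilla plasmid unless your Gal4 vector encodes it.
2. Pilot both coactivators with no RXR and with several doses, since 5 ng is borrowed from transactivation assays. Equalize DNA with empty vector. Test vehicle, obeticholic acid and a weaker agonist such as chenodeoxycholic acid, starting at 10 μM.
3. Add ligands 24 hours after transfection, and read the plates 24 hours later.
4. Divide firefly/Renilla with ligand by firefly/Renilla with vehicle for the same mix. Look at the vehicle values themselves, because RXR could shift them.
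5. Adopt the lowest RXR dose that gives clear, repeatable induction, and use it for every ligand and mutant.
6. Replace VP16–FXR with empty VP16 vector, keeping RXR, to confirm that the signal requires FXR.
7. If obeticholic acid does nothing, examine RXR before suspecting uptake. Obeticholic, chenodeoxycholic and lithocholic acids need no added transporter here, though conjugated bile acids may.
8. Test each mutant against both coactivators, because it can lose SRC1 while retaining PGC-1α. If it loses signal, measure dimerization separately with Gal4–RXR and VP16–FXR.

Report your findings as recruitment in the presence of RXR, which may itself touch the coactivator. Support for this approach is limited to one cell line and two coactivator constructs, so let your pilot settle what the mouse constructs require.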